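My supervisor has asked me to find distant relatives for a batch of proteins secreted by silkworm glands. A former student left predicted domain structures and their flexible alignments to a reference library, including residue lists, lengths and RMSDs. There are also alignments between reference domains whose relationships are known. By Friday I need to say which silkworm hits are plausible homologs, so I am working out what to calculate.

Unrelated proteins contain many of the same short shapes. If an aligner can place those pieces separately, it can give a false hit a small RMSD, even with limits on bending. The student's numbers therefore hide something I need to see, which is whether the pieces are assembled alike.

I'll reuse the residue lists and drop the fragment movements. For each hit, I'll pull the N matched Cα pairs from the unmodified structures, center both sets, and run one Kabsch superposition. The root mean square of all N remaining distances becomes my new RMSD, including the ugliest matches.

The known pairs get the same treatment. From them I'll pick m and a ceiling on RMSD − mN that preserve 90% of relatives while excluding as many nonrelatives as possible. I can't predict the gain for these proteins, so I'll reserve some superfamilies and compare old and new rejection rates at equal sensitivity, counting tough decoys on their own.

Friday's report should flag possible hinged relatives for inspection and explain that sharing a fold doesn't settle ancestry.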